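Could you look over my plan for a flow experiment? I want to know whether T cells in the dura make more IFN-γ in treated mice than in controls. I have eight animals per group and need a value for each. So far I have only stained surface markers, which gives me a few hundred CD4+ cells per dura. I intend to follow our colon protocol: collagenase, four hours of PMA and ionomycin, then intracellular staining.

Make one change: stimulate each dura whole and digest it afterwards. Dural cells reportedly survive much less well when stimulated after dissociation. With so few to begin with, losses make your percentages noisier, and selective death could bias them.

Peel the dura in ice-cold PBS. Incubate it intact for 4 hours at 37°C and 5% CO₂ in RPMI containing 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A at the supplier's concentration. Then digest for 30 minutes at 37°C in 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Vortex, pipette firmly, filter at 70 µm and wash twice in cold PBS. Stain for viability and surface markers before fixing, permeabilizing and staining for IFN-γ.

The survival benefit is one laboratory's unquantified observation, so first try both orders on a few matched duras. Compare viability, live CD4+ counts and signal above an intact dura given only brefeldin A. Your colon samples should still be stimulated as suspensions.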